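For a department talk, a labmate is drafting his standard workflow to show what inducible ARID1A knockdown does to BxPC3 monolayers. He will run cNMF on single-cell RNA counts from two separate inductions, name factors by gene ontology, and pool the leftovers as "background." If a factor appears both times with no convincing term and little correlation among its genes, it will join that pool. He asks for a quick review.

A leftover that returns in both inductions deserves attention. In cultured ARID1A-depleted BxPC3, this sort of factor reflects real biology and tracks chromatin accessibility entropy across clones, although it marks no shared state. "Background" would misreport it.

He should scramble each gene independently across cells, refit the same number of factors 30 times, and compare how closely each factor's highest-usage cells correlate. He should expect lower similarity than the scrambled factors give, with the second induction supplying independent support. The factor should get its own numbered panel in the talk, beside that comparison.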